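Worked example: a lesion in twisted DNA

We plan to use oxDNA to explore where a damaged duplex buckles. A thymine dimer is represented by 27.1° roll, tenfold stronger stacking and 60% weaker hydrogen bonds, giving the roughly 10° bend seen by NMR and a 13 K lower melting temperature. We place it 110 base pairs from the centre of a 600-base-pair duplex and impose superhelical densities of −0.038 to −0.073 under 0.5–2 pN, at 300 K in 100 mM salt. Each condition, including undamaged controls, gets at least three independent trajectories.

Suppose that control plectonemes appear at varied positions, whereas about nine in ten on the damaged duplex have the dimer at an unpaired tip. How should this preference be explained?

The dimer pins the plectoneme because it is the cheapest place to form a tip. A tip requires sharp bending, and a small unpaired bubble provides a hinge while absorbing negative twist. The lesion is already bent and its pairing is weakened, so opening there costs less. Its off-centre position and the scattered controls show that the preference follows the damage.

Could the chosen bend angle have manufactured this? That would require the resting bend to dominate, but these tips are unpaired and kink far beyond 10°. Easier opening matters more, and that is anchored to the lower melting temperature. Other reasonable parameters might shift the nine-in-ten figure, but the preference should remain.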